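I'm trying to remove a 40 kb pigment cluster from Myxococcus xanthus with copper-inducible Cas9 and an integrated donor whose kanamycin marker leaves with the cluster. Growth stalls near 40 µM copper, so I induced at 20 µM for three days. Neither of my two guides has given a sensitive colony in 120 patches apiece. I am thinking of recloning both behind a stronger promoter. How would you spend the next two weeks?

I would change the copper treatment before cloning anything. More guide RNA does little if Cas9 is scarce, as it probably is at 20 µM. Your 40 µM limit applies to continuous expression. Cells can survive far more for one generation and recover afterward.

Grow both strains for about 48 hours at 30 °C with selection and no added copper. Wash them, then give them four hours at 200 µM in fresh medium without kanamycin. Wild-type cells tolerate about 500 µM. Plate in soft agar without copper or kanamycin, and wait five to seven days.

Patch about 300 colonies per guide with and without kanamycin, which gives a 95% chance of catching a 1% event. Your earlier screens only excluded frequencies above roughly 2.5%. Confirm sensitive clones by PCR from outside the arms and by sequencing.

This recipe rests on little data, so run uninduced and 20 µM cultures alongside, recording survival and confirmed deletions. If the pulse also yields nothing, check the donor and try new spacers.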